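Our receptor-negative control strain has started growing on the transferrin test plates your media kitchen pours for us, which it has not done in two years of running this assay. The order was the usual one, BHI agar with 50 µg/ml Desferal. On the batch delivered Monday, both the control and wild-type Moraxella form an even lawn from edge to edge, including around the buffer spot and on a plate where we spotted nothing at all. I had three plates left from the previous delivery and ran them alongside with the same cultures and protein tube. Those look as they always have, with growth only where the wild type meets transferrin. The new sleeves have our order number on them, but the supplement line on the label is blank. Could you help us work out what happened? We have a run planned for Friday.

It looks as though the Desferal was left out of Monday's batch, or you were sent plain BHI. A lawn with nothing spotted means the plates are not iron restricted, and your comparison with the older plates clears the cultures and protein. The blank supplement line fits an omission, although an underdose or heat-damaged Desferal would look similar. I'm sorry for the trouble.

Please set the new sleeves aside, disregard results from them, and send us a photo of the label so we can check the preparation record. The fix is for us to repour with fresh Desferal at 50 µg/ml, added after the agar cools to about 50°C. Tell us how many plates you need, and we will aim for Wednesday or first thing Thursday so you can test them overnight. You should see no background, with only the wild type growing on transferrin.

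As a backup, you can supplement a few of Monday's plates. For a 25 ml plate, spread 125 µl of fresh, filter-sterilized 10 mg/ml Desferal in water and leave it overnight in the fridge to diffuse. If that restores the usual pattern, it also confirms that the batch lacked active chelator. Surface dosing is less even, so use the repoured plates for measuring zones if they are ready, and keep any remaining old plates as a reference.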